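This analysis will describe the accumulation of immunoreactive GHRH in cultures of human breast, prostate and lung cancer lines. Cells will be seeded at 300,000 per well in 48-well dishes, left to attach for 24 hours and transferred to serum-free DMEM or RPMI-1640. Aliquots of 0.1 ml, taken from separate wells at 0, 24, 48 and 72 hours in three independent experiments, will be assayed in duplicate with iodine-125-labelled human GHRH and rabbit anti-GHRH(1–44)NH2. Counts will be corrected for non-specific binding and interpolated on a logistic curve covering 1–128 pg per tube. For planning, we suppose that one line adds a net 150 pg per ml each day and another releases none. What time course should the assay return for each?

A net gain of 150 pg per ml each day gives 150, 300 and 450 pg per ml at 24, 48 and 72 hours. Each 0.1 ml aliquot then contains 15, 30 or 45 pg, comfortably inside the standard curve. Sampling separate wells avoids depletion, and any degradation or adsorption is already included in the net rate.

Medium components could cross-react or reduce tracer binding, producing apparent GHRH that correction for non-specific binding would not remove. However, serum-free DMEM and RPMI-1640 consist mainly of salts, glucose, amino acids and vitamins, with nothing resembling the peptide epitope. A modest salt or pH effect in a buffered assay would mostly produce an offset, visible at time zero. Mimicking secretion would require interference that grew by the equivalent of 15 pg per tube daily. These dense cultures will acidify their medium, but an effect that large is unlikely after dilution in assay buffer. Standards prepared in the matching medium would account for any fixed offset.

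The secreting line should therefore rise approximately linearly from undetectable at time zero to about 150, 300 and 450 pg per ml. The other should remain at blank level throughout, reported as below the lowest standard, which corresponds to 10 pg per ml.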